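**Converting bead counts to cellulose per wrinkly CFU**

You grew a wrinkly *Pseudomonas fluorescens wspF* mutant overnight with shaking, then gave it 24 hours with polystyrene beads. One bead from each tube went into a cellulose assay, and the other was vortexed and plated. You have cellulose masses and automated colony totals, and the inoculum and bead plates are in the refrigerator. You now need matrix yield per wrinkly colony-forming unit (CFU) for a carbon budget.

Recount the inoculum and bead plates, scoring smooth and wrinkly colonies separately. Even two days of growth can leave roughly 20–40% smooth, probably because suppressor mutants escape the cost of matrix, and beads do not exclude them. Dividing cellulose by total CFU would then understate yield per wrinkly CFU by that percentage. The range rests on limited evidence, so calculate smooth / (smooth + wrinkly) for every sample, comparing stages to see when the mixture developed. Divide cellulose by wrinkly CFU, and label the yield as coming from a mixed population if smooth colonies appear.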